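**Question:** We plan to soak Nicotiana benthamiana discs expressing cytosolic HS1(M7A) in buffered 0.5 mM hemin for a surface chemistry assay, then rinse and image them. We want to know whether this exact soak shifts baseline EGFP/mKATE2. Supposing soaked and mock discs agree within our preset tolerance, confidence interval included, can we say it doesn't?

**Best answer:** A null result from an externally applied compound invites caution, because anything stopped at the surface makes the interior look insensitive. Hemin without surfactant can leave leaf sensors flat, probably from limited uptake. Someone validating a sensor could wrongly reject it, and should instead raise heme with 5-aminolevulinic acid and lower it with gabaculine.

That mistake requires assuming that hemin arrived. You ask only whether your soak changes the reading, and an unchanged reading answers that whether or not any entered.

So yes. Labs see mixed responses to hemin, and your planned comparison is the right check. Run it as written and, if the ratios agree, report that this soak leaves the baseline within tolerance.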